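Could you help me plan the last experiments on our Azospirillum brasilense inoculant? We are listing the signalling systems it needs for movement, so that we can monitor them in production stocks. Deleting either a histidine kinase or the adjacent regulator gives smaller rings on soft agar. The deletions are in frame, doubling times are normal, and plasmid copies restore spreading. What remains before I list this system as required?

You need a strain with both genes removed. Your kinase mutant retains a regulator that may be stuck on, and your regulator mutant retains a kinase that may phosphorylate the wrong targets. Either could shrink a ring, and your plasmids would cure that too by supplying the absent partner. Evidence for this mechanism is limited, but the extra strain could reverse your conclusion.

1. Reuse your outer flanks with compatible junction primers to make an unmarked, in-frame deletion of the pair.
2. Restore both genes at near-native expression in a derivative, and prepare empty-vector versions of the parent and all three mutants.
3. Measure ring diameters for all strains, including the complemented singles, on the same agar batch with independent cultures.
4. List the system as required for normal spreading if the double spreads poorly and is rescued. List it as dispensable on this medium if the confidence interval against the parent excludes a meaningful reduction.
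5. If only the singles spread poorly, add each gene separately to the double to see whether it recreates the defect.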